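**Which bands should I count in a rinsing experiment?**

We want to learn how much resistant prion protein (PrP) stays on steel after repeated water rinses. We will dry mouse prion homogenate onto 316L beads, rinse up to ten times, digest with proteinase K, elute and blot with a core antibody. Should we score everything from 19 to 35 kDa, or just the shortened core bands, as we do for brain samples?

**Best answer**

Your second option makes one characteristic a condition of being counted. Whenever a whole class of real cases lacks that characteristic, the class drops out, and what remains seems to confirm the rule. Food plant surveys meet this when they require DNA fingerprints from two enzymes. Some long-resident Listeria innocua clones give no pattern with one, possibly because of methylation, so persistence is underestimated.

For you, the entry requirement is shortening, and the class at risk is the steel-bound protein you want to measure. Rinsing could look far more effective than it is.

Score the whole region. PrP dried onto steel and digested there can remain at 25–35 kDa with reduced intensity, perhaps because adsorption hides its cleavage sites. The evidence is narrow and qualitative, so assume no fixed fractional loss.

At each rinse count, include identically handled uninfected beads, with and without enzyme. Start at 25 µg/mL for 30 minutes at 37°C, and check that free infected homogenate shifts. Where the uninfected beads go from a clear signal to none, count whatever survives on infected beads as resistant, regardless of position.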